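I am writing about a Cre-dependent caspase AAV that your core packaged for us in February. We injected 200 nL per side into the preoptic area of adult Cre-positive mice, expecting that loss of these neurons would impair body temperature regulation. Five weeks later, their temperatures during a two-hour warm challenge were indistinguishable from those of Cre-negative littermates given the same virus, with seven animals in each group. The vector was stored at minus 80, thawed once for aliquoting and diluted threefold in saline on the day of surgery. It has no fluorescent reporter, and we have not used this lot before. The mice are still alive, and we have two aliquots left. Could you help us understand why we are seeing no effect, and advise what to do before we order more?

The likeliest explanation is that too few neurons were killed, although temperature data alone cannot tell us. Please hold off ordering until you have checked the tissue. I would consider three causes, in this order:

- The dose or coverage was insufficient. A threefold dilution or a slightly misplaced injection can spare enough cells to preserve function. Undiluted virus and verified coordinates would address this.
- The cells died, but the challenge missed the deficit. Remaining circuits can compensate over five weeks, and mild warmth may not tax them. Before perfusing, consider recording core temperature continuously at 36 to 38 °C, within your approved limits, and comparing the rate of rise and recovery.
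- The lot has low activity. Your storage and handling sound fine, so send us the lot number and we can review its titer and quality records.

The quickest way to distinguish these is to perfuse three mice per group and count target cells throughout the preoptic area, using in situ hybridization for the gene that defines your Cre line. Avoid relying on NeuN, which can hide the loss of a small population, or cleaved caspase-3, which will largely be gone by now.

Loss on one side or around a misplaced track points to targeting, while partial loss around a correct track suggests dose. If there is no loss, reconfirm the genotypes and return one aliquot for retitering. If loss is nearly complete, the vector worked, and acute silencing with hM4Di is a better next experiment because it leaves little time for compensation.

If cells survived, use the other aliquot for a pilot in three Cre-positive mice, ideally carrying a reporter such as Ai14. Inject 200 nL undiluted on one side, then compare sides after four weeks. Add a little Cre-independent GFP virus to mark the site, since a Cre-dependent marker disappears with the dying cells. If well-placed injections still spare them, replace the lot.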